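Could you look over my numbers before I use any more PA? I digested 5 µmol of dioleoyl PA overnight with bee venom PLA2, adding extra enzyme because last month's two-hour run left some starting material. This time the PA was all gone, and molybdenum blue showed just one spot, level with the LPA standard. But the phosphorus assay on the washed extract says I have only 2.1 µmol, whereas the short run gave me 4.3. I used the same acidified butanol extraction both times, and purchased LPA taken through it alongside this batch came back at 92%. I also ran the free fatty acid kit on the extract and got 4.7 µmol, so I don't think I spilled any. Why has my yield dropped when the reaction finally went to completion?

My best bet is that the LPA formed and was then dephosphorylated to monoolein. Bee venom PLA2 preparations can do this, probably through contaminating phosphatase, so more enzyme and time can lower the yield. The phosphate washes out, and molybdenum blue misses monoolein.

Your 4.7 µmol of fatty acid fits, since dephosphorylation leaves the expected 5 unchanged. Had the missing 2.9 µmol been deacylated further, you would expect about 7.9.

Alternatively, calcium LPA precipitated overnight, or was trapped with the extra protein at the interface. Purchased LPA would recover well unless it had sat in the same mixture.

1. Run the extract beside monoolein and oleic acid in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. Substantial monoolein indicates dephosphorylation, so purify the surviving LPA by preparative TLC.
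2. Assay phosphorus in any saved aqueous phase, washes, interface and tube residue, looking for about 2.9 µmol.
3. Treat these with EDTA in excess of the calcium, sonicate, reacidify and extract twice with butanol to rescue trapped LPA, confirming by TLC.
4. If the phosphorus stays water-soluble, assay without ashing for inorganic phosphate. If it is organic, consider glycerophosphate and check the fatty acid kit with an oleate spike.
5. If those fractions contain little, redissolve the extract fully and repeat its phosphorus assay with an LPA spike.

If you kept nothing, incubate purchased LPA overnight in calcium buffer with and without enzyme, extract with and without EDTA, and look for monoolein. That costs no PA. Next time, return to two hours and the original enzyme amount, and add EDTA before extraction, remembering that last month's 4.3 µmol included leftover PA. If monoolein persists, try purer enzyme.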